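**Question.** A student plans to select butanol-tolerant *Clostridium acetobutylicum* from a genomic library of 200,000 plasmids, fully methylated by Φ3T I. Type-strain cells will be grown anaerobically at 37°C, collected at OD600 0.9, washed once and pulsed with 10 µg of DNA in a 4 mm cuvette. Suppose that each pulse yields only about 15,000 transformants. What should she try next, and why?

**Model answer.** Restriction of the incoming DNA is the obvious suspect, but the library already has the protective methylation.

What remains unexamined is the age of the recipients. A protocol that waits for a dense culture gains cells, but may lose much more in the fraction that can be transformed. Here that would leave over nine-tenths of the library unsampled in a pulse, and useful tolerance genes would never face selection.

She should try harvesting in early exponential phase, at OD600 0.2–0.25, growing about five times more culture to compensate. Cells from 320 mL are washed twice in ice-cold anaerobic sucrose-phosphate buffer, resuspended in 1.6 mL and given DMSO to 10%. She should pulse 590 µL at 2.0 kV and allow at least four hours of recovery.

Together these changes can give millions of transformants per microgram. Younger cells may take up DNA better, but that explanation is untested, and success varies between laboratories. She should therefore compare early and late harvests before spending the library, matching final cell concentration and recovery time so that division during recovery isn't mistaken for better uptake.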